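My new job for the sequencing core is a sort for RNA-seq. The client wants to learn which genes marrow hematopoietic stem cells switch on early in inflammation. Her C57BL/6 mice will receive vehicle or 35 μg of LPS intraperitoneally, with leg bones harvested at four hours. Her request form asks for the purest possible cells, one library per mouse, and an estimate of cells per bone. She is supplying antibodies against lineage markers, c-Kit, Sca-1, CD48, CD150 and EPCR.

What decides this experiment is which cells reach the tube. "Purest possible" tempts me to require EPCR (CD201), or use it in place of Sca-1. But its transcript and surface protein both drop steeply by four hours after LPS. I would be sending responding stem cells to waste, then comparing the leftover positives with a much broader control population. No downstream analysis could restore them.

So my plan is as follows.

1. I'll stain with everything she supplies plus a viability dye, and make a control lacking only EPCR to place its threshold.
2. For all mice, I'll use one hierarchy: live singlets, lineage-negative, c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺. I'll collect that entire population.
3. I'll run a measured aliquot with beads. Dividing stem cell events by bead events, multiplying by beads added, and dividing by the fraction of one bone's marrow in the aliquot gives cells per bone.
4. I'll record EPCR intensity, percent positive and both subset counts to accompany each library.
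5. I'll check whether EPCR⁻ cells gain what EPCR⁺ cells lose. With a steady total, that suggests the same population has changed its surface.
6. I'll superimpose Sca-1 and c-Kit profiles across treatments. If they move along with the total, I'll compare counts with and without Sca-1, because stray progenitors would distort her expression data.

She may worry that the negative cells are impurities. In unchallenged animals they engraft less well and lean myeloid, yet they can make multiple lineages and rebuild both subsets. I have no grounds to discard them, although only transplantation could establish the function of what I collect.

I should also tell her that evidence for this gate's stability is slim and covers just these conditions. Later harvests or interferon-inducing stimuli would need a pilot time course of both markers. An extra group at 24 hours would let her check that EPCR comes back.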